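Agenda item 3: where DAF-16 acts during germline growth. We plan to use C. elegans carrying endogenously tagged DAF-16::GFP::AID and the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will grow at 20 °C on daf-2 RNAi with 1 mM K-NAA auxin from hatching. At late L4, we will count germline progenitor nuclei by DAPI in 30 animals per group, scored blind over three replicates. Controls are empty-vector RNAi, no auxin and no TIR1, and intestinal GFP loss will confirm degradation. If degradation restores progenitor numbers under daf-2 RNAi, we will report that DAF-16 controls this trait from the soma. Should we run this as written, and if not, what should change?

The inference requires that auxin remove DAF-16 from the soma while leaving it functional in the germline. Several components could affect progenitor numbers by other routes. K-NAA may alter growth or the bacterial food, but auxin-treated animals without TIR1 expose that. TIR1 can cause some degradation without auxin, and the tag could weaken DAF-16, but either would show as a diminished daf-2 RNAi effect in the no-auxin group. Reduced insulin signalling slows development, which scoring at late L4 rather than at a fixed time largely accommodates. Thirty animals per group over three blinded replicates should resolve a substantial rescue.

The driver is less well covered. The eft-3 promoter comes from a translation elongation factor gene that is also active in germ cells. Its somatic label depends on the transgene context and the unc-54 3′ UTR, neither of which guarantees zero germline expression. Because TIR1 acts catalytically, an amount too small to see could deplete a modestly expressed target during continuous exposure from hatching, although findings on germline depletion with this driver differ between labs.

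That possibility bears directly on this trait, since DAF-16 acting within germ cells is a credible way for low insulin signalling to restrain their proliferation. Unintended germline degradation would then give a rescue that depends on auxin, TIR1 and daf-2 RNAi, satisfying every listed control. Loss of intestinal GFP shows that degradation works in the intestine but says nothing about what was spared. The existing tag allows a direct test, provided that faint germline signal is distinguished from autofluorescence and the overlying sheath cells.

Add one check before assigning the site of action. Quantify germ-cell DAF-16::GFP in dissected L3 and L4 gonads under daf-2 RNAi, comparing auxin-treated animals with and without TIR1 against untagged background. Report somatic control only if rescue occurs with germline signal measurably retained at control levels. Germline degradation is an unproven but realistic risk, and rescue alone cannot exclude it.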